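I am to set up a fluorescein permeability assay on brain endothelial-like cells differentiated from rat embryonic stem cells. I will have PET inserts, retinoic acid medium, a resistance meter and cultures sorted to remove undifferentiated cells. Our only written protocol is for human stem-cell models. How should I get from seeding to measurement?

Leftover stem cells making holes in the layer would be the obvious worry, but sorting deals with that. What concerns me is that my only timetable belongs to another species. On a borrowed clock, something merely late looks broken. Certain mutant mice seem beyond rescue by the implantation signal LIF on the normal day, simply because the uterus becomes receptive a day later.

Human models often peak at 48 hours. If the rat cells lag, I would measure an unfinished barrier and reject a usable model. That is only a suspicion, but their mouse counterparts do take about a week, climbing from roughly 140 Ω·cm² on day 3 to 350–400.

I'll start with collagen IV/fibronectin, which suits the mouse cells much better than laminin-511, feed daily with retinoic acid, and record resistance through day 11, or longer if it is still rising. Fluorescein goes on wherever the rat curve levels off.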